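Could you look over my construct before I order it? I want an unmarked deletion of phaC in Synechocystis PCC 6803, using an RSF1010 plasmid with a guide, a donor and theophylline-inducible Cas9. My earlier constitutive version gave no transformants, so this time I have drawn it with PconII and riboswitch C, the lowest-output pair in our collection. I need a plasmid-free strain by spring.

Change that pair. You need low leak, but also enough induced Cas9 to edit roughly twenty chromosome copies. PconII designs tend to edit poorly, and riboswitch C is leaky despite being weak.

Use a strong promoter with a tight switch: Ptrc, its 5′ untranslated region, the constant region, riboswitch B, then untagged Cas9. Select without inducer and edit on 0.25 mM theophylline. Few loci have been tested, so confirm plentiful transformants, heavy induced killing and edited survivors. Include PnrsB driving LVA-tagged MazF so that you can cure the plasmid on nickel.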